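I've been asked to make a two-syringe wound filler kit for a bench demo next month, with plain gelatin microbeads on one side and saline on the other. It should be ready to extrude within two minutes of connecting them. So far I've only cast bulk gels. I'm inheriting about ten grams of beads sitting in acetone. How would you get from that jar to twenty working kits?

I'd dry the beads, find the right saline ratio, then fill the kits. Rinse twice with fresh acetone, filter, and spread thinly in a fume hood, ideally at 25 °C and 25% humidity, for about 24 hours, until the weight is steady. Skip the oven, and avoid high vacuum, which can slow wetting and so delay gelling. Sieve out clumps, and check that a 20 µL water drop soaks in within about a second.

Try 250 mg portions with 1, 1.5 and 2 mL of saline in 5 mL Luer lock syringes joined by a female coupler. Expel spare air, push the saline into the powder, mix for 100 back-and-forth cycles at one per second, and extrude at two minutes. Pick the ratio that gives a smooth ribbon. If all are runny, use less saline or a finer sieve fraction.

Fill 24 kits (6 g), cap and bag the sides separately, and test two spares a week beforehand. Keep the demo below 25 °C, since plain gelatin melts near body temperature.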